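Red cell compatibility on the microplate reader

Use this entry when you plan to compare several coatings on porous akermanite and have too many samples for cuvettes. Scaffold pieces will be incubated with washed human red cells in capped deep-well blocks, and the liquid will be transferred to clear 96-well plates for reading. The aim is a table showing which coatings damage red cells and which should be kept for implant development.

1. Prepare two blocks, one for 1 hour and one for 24 hours. This matters more than any other step. Akermanite scaffolds that all look non-hemolytic at an hour can range from almost no lysis to roughly a third of the cells after a day, so the customary short run can hide the coating differences you want to find.

2. Load triplicate wells in each block with about 90 mg of scaffold, and cover it with red cells in sterile isotonic buffer. Keep mass, volume and cell concentration constant so that coatings are compared fairly.

3. Give each block untreated cells, water-lysed cells and cell-free blanks for every scaffold. Controls must be as old as the samples, or changes during storage could be credited to the material.

4. Add wells of dilute lysate, with and without each scaffold, to the 24-hour block. A scaffold that adsorbs hemoglobin could otherwise look protective.

5. Incubate at 37 °C. At each endpoint, pellet the cells, transfer the supernatant and spin it again, because particles interfere with absorbance. Note the pH.

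6. Pipette equal, bubble-free volumes into the reading plate, since liquid depth sets the light path. Take absorbance at 541 nm minus absorbance at 700 nm, and subtract the matching blank to obtain A.

7. Calculate hemolysis (%) = 100 × (A_sample − A_untreated)/(A_lysed − A_untreated), using controls from the same block. If the untreated cells have lysed appreciably, repeat with fresher ones.

8. Compare the lysate wells. Accept the hemolysis value if the signals match, and count intact cells instead if the scaffold lowers the signal.

9. Tabulate both times. The conventional limits, up to 2% for non-hemolytic and above 5% for hemolytic, come from short tests, so state the time beside each value. Rank the coatings and select those for further testing from the 24-hour column.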